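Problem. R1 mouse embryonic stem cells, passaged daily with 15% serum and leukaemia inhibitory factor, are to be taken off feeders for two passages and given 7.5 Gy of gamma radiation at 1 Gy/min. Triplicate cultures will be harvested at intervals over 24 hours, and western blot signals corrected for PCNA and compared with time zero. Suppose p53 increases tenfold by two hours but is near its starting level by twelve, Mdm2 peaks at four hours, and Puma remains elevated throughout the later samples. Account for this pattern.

I notice first the order of events: p53 rises, its own negative regulator follows, and p53 falls. Before assigning that to radiation, I should ask whether time in culture could produce it, since everything is compared with time zero. Replating, feeder withdrawal and crowding can all influence p53. But these cells are accustomed to daily passage, have had two passages off feeders and remain in LIF. Culture drift would have to generate a tenfold rise within two hours and then reverse it. I'd expect much smaller, slower changes, whereas 7.5 Gy causes roughly a few hundred double-strand breaks per cell. An unirradiated late dish would refine the size of the Puma increase, but is unlikely to change the explanation.

I also wonder about PCNA, which can respond to p53 and to proliferation. It is abundant and long-lived, though, so a tenfold swing within hours is implausible. A shifting denominator also could not give three proteins three different time courses.

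I therefore read this as a radiation-induced p53 pulse ended by negative feedback. Breaks formed during the 7.5-minute exposure activate ATM and Chk2, and phosphorylation of p53 and Mdm2 interrupts p53 degradation. Because p53 normally turns over quickly, it accumulates by two hours. It activates transcription of Mdm2, whose protein peaks at four hours because transcription and translation take time. As breaks are repaired and damage signalling subsides, Mdm2 ubiquitinates p53 and sends it to the proteasome, restoring near-starting levels by twelve hours. Mdm2, itself short-lived, declines as its stimulus fades. Puma is also a p53 target, but is not cleared by that loop, so slower turnover, perhaps with some continued transcription, lets it outlast the pulse. The cells thus have functional p53 signalling and Mdm2 feedback, with a lingering pro-apoptotic signal that should favour elimination of damaged cells.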